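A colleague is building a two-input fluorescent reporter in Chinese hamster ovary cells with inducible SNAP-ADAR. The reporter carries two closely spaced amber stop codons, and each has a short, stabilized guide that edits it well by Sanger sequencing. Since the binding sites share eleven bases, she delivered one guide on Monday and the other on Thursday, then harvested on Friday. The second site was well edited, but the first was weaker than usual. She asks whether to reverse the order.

Reversing the order would probably just move the weakness to the other site. In rapidly dividing cells, editing fades after about three days as guides are diluted and transcripts are replaced. She should try giving both guides at once.

Her schedule assumes that a stabilized guide stays on the RNA and shuts out its neighbor. Short SNAP-ADAR guides appear instead to depart after a brief visit, leaving an edited transcript that the other guide can bind. The repeat should go as follows.

1. Induce the editor 24 hours ahead, and keep the inducer present.
2. Prepare one mix containing both guides at their validated doses. A reasonable start is 2 pmol each in a final 150 µL, reverse-transfected into 50,000 cells per well of a 96-well plate. Avoid piling on extra guide, since both draw on one pool of covalently captured enzyme.
3. Include each guide by itself, and each topped up to the same total dose with an enzyme-recruiting guide that binds elsewhere.
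4. Harvest at the time that worked for the single guides. Add complementary DNA to sequester residual guides, then reverse-transcribe, amplify and sequence. Calculate G/(A+G) from the peak heights at each site.
5. Titrate the dose if every partner lowers editing. Return to separate deliveries or a new design only if the overlapping partner specifically lowers it.
6. Sequence individual amplicons, because fluorescence requires both stops to be removed from one molecule. Bulk yields p and q only place that fraction between max(0, p+q−1) and min(p, q), with pq expected under independence.

Support for this approach is narrow, and it has not been shown to beat every staggered schedule. Step 3 will tell her whether it holds in hamster cells.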